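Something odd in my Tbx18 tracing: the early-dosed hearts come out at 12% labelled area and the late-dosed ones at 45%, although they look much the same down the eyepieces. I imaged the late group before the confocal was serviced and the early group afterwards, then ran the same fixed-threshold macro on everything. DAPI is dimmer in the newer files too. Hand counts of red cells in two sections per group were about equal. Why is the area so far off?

The gap is almost certainly an imaging artefact. Dimmer DAPI suggests that the service changed laser output, alignment or detector response, so less of the red signal in your early group clears the fixed threshold. Your eyes and hand counts both suggest that the groups are similar.

To confirm it, reimage a late-dosed section with the same settings and run the macro. If 45% falls towards 12%, you have your answer. Compare the file metadata too, in case gain, pinhole, detection window or bit depth was reset. If the value holds, look for a fixation or staining difference by processing spare sections from both groups together.

The clean fix is to reimage both groups, interleaved in one session, avoiding saturation. Subtract background, set one threshold using a reporter-negative section, and inspect the masks blind to group. If you can't reimage, threshold each image relative to its own background and noise, and validate against more hand counts. Don't scale red by DAPI, because the laser lines can change independently.

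I'd report labelled cells as a fraction of nuclei, with each heart as one replicate, since area also depends on cell size. Two sections per group can't exclude a modest difference, so count three to five matched sections from each heart before calling the groups equal.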